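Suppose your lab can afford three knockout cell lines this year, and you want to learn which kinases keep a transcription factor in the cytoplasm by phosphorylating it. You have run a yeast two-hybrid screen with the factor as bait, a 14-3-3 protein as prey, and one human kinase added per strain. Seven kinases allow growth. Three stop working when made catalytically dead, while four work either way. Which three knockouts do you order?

Three slots and three activity-dependent hits make a tempting match, but hold the order. A 14-3-3 protein binds many kinases, and one that also touches your bait can bridge the pair. If that bridge is enough for growth, killing catalysis changes nothing on the plate, even when the kinase also phosphorylates the bait. Those other four are undetermined.

So keep every reproducible hit that needs the prey. Express the bait in mammalian cells with active kinase, dead kinase or empty vector, at comparable levels. Immunoprecipitate it and divide its phosphoprotein stain signal by its total protein signal. Then pull it down from equivalent lysates with immobilized prey, and divide bound bait by input.

A kinase makes your shortlist when its active form lifts both ratios above both controls, beyond replicate variation. Test the three favorites too, because needing activity in yeast does not guarantee bait phosphorylation in human cells.

Now titrate active and dead versions of the shortlisted kinases in a transcriptional reporter assay, and choose your knockouts. Those lines will tell you whether the endogenous enzymes matter.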